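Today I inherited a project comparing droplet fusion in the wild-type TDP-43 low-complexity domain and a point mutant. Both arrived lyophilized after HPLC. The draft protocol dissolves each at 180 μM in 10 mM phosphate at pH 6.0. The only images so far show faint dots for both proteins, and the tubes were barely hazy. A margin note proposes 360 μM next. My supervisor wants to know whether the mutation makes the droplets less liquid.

The margin note assumes that faint haze means we have barely crossed saturation. I cannot assume that. With this domain, too much protein can halt growth while droplets are too small to scatter much light. Doubling could leave both proteins stalled and hide any difference.

First I will mix a 180 μM sample with an equal volume of its buffer and watch for a few minutes. If it clouds and the dots grow, down is the right direction, although fusion may need further dilution.

For the comparison itself, I will make fresh samples at 10, 20, 40 and 80 μM. About 40 μM is my best guess for wild type, but it comes from qualitative work on one tagged construct, and the mutant needs its own series. I will bring all tubes to the same pH to offset leftover HPLC acid, image them at matched times, and score diameter and mergers per contact.

Before describing any dots as aggregates, I will also follow thioflavin T fluorescence, and I will keep my recordings within its lag phase.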